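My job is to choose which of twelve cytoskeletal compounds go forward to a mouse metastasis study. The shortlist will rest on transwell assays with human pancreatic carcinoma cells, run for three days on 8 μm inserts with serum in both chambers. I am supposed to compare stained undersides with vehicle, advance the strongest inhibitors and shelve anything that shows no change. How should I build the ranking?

Most people would sort by underside count. But under these conditions carcinoma cells cross and fall into the lower well, and weakening their cytoskeletal anchoring makes more fall. An apparent inhibitor could be shedding cells, and an apparently inactive compound could be filling the floor.

I will keep the plates, remove the medium, fix with 70% ethanol, wash twice with PBS and count eight random floor fields at 100×. I will rank using both counts against vehicle across three independent experiments, advancing compounds that lower the underside count without raising the floor count.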